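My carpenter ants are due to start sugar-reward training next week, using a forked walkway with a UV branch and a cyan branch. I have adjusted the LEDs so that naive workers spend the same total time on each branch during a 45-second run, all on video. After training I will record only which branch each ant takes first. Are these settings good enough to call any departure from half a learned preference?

Branch time reflects both how many ants enter and how long they linger. Equalising it tends to dim whichever light holds them longer until fewer pick it first, which could mimic learning. Your ants may or may not do this, so count first entries in the videos and plot occupancy each second, watching for crossing curves. Then calibrate on first entry at your planned run length: fit the UV-first fraction against log intensity ratio, take the 0.5 point, and confirm with new workers. Judge learning against controls given equal light exposure.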